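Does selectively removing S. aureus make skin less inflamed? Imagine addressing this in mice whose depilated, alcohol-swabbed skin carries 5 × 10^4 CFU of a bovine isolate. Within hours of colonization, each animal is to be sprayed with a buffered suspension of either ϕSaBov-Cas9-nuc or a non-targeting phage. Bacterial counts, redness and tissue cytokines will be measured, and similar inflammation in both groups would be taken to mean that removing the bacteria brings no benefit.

Start from what has to happen for the groups to differ. Inflammation can respond to bacterial removal only if bacteria are removed. For that, a phage must reach a cell and deliver its DNA, and the cell must then build Cas9 and the guide RNA. Adding particles makes delivery more likely, but cannot ensure that the cell does its part.

On mouse skin, this chain breaks when the phage is sprayed in plain liquid. Even 500 particles per bacterium bring no detectable fall in counts. The probable weak link is expression in cells that are drying out, although the mechanism is unsettled. Both sprayed groups would thus carry similar loads, and similar cytokine levels would reveal nothing about removal.

The same dose does lower counts when swabbed on in hydrogel. That holds whether the gel acts through moisture, coverage, contact time or protection of the phage, and the procedure follows from it.

1. Calculate the dose as 500 times the load, giving 2.5 × 10^7 particles for 5 × 10^4 CFU.
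2. Mix it into Dynarex hydrogel and swab it on. This is the step that creates a difference in burden. Keep treatment within hours of colonization, since the advantage is unconfirmed for long-established populations.
3. Apply non-targeting phage in the same gel with the same strokes, because handling and vehicle might themselves affect inflammation.
4. Measure how long the skin stays damp and set that against the killing time in broth. If it falls short, a thicker layer or a non-absorbent cover is worth trying in both groups, though it may or may not improve killing.
5. Compare viable counts at 24 hours before interpreting redness or cytokines.

If counts have not fallen, treat the inflammation question as unanswered and check phage activity and delivery. If they have, use the two gel groups to judge whether that reduction eases inflammation.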